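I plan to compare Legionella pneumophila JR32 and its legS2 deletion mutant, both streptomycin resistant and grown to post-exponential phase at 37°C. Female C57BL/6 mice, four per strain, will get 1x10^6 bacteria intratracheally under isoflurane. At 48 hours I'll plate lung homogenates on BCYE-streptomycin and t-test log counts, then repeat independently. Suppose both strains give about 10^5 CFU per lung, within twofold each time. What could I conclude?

The 48-hour count depends on both the dose delivered and what happens afterwards, so could unequal inocula be hiding a difference? A tenfold defect in the mutant would need a roughly tenfold excess of live mutant bacteria to cancel it, and that would have to happen again in the independent repeat. Cultures grown to the same phase and prepared alike are unlikely to differ that much, and variable instillation should add scatter between mice without favouring either strain. Dosing is therefore an implausible explanation for repeated agreement.

Recovering about 10^5 CFU from a nominal 10^6 fits the way C57BL/6 mice restrict flagellated Legionella through NAIP5 and NLRC4, so I am comparing burdens in a resistant host. With four mice per group, I should report the difference in log counts with its confidence interval, since an effect of around twofold could be missed.

I could conclude that deleting legS2 has no substantial effect on lung bacterial burden at 48 hours in C57BL/6 mice at this dose.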